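A single DNA fragment can add a false species to an Arctic plankton survey. It is amplified by primers supposedly exclusive to the diatom genus Pseudo-nitzschia, and is about the right size, but it belongs to another genus that thrives in cold water.

Any identifying tool is known to be exclusive only in the circumstances where it was examined. Consider a case from mouse genetics.

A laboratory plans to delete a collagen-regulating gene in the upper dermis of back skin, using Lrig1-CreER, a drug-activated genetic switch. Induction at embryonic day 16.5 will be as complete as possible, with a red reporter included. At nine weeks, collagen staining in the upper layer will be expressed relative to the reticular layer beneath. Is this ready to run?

One selector is being trusted to leave a neighbouring population alone, and if its reach has been underestimated, the reference becomes part of the experiment. The switch stands for the primers, and reticular fibroblasts for the extra diatom. Deletion in both layers could hide a real effect.

Induced sparsely, Lrig1-CreER marks mainly the hair-raising muscles and the papillae at hair roots. Induced efficiently, it also marks many cells sheathing the follicles, reticular fibroblasts and occasional Sca1+ cells in the fat. Why remains uncertain.

Genes differ in how readily they recombine, so deep deletion is a suspicion to test first. In a pilot litter, measure the red fraction of fibroblasts in each layer, and assay deletion in reticular cells directly. Then compare each layer with the same layer in identically induced littermates whose gene remains intact.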